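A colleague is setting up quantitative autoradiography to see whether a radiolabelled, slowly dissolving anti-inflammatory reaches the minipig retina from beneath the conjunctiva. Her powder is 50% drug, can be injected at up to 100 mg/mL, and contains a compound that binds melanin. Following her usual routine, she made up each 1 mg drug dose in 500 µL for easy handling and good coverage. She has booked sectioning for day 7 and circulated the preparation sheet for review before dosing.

The most valuable change is to remove most of the saline. With slowly dissolving particles, a concentrated deposit can put several times more drug in the retina than the same dose spread widely. Good coverage adds absorbing sclera, but it may also add drainage through conjunctival vessels and lymphatics, and a large bleb can leak. A faint image could therefore condemn a useful compound.

Her minimum volume is 1 mg/(0.5 × 100 mg/mL), or 20 µL. She should count the radioactivity in test ejections, because settling and dead space can consume much of so small a dose, then inject posteriorly and swab for reflux.

This advice rests on little evidence and identifies no optimal volume. She can test it by keeping a 500 µL arm with equal drug, label and excipients, choosing an exposure long enough to quantify that arm. Levels may be low in eyes this large.

Finally, signal from pigmented tissue can spill over the retina in the image. She should confirm it by assaying retina dissected free of choroid and pigment epithelium.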